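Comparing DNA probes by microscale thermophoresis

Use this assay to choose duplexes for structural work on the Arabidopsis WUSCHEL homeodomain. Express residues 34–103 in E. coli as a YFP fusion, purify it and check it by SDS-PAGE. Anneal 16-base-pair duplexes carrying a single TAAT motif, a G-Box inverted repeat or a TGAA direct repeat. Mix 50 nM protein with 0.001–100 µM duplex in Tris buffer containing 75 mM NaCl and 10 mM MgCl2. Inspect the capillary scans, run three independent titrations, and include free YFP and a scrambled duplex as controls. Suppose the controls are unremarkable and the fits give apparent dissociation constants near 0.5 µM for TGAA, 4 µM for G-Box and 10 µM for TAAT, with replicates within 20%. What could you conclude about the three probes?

Let's walk through what is in the capillary. YFP supplies the signal but could also stick to DNA, the glass could adsorb a basic homeodomain, and concentrated DNA could alter viscosity or fluorescence. To explain our ranking, these effects would have to differ greatly between duplexes of equal length. Unremarkable scans, free YFP and scrambled DNA make that unlikely.

Next we have the buffer and heating. Sodium and magnesium screen DNA charge, and the laser's few degrees of warming lower the pH of Tris by roughly 0.1 unit. DNA also takes up magnesium, but even 100 µM duplex supplies only about 3 mM phosphate against 10 mM magnesium, and near our midpoints it supplies a tenth of that or less. These conditions affect the absolute affinities, but all three probes share them, and they are unlikely to create an eightfold gap.

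Annealing deserves a look because it can depend on sequence: an inverted G-Box repeat could form hairpins. For a true 0.5 µM affinity to appear as 4 µM, however, nearly 90% of that DNA would have to be unavailable. A full 16-base-pair duplex annealed at high concentration should easily outcompete such a short hairpin. Our titration range also suits the measurement, since 50 nM protein is well below the tightest constant and the weakest probe reaches about 90% saturation.

We can conclude that, in this buffer, the TGAA repeat binds about eight times more tightly than G-Box and twenty times more tightly than TAAT. The 2.5-fold advantage of G-Box over TAAT is smaller but exceeds the replicate scatter. These are apparent affinities for whole probes with different numbers of sites, so they do not establish per-site preference, stoichiometry or cooperativity. TGAA is our first choice for structural work, with G-Box second.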